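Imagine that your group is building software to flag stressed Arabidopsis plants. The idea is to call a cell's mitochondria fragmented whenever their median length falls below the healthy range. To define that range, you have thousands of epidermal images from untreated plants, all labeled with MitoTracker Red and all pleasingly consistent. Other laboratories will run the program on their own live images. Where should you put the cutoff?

Set it using healthy, unstained plants that express a mitochondrial fluorescent protein. Your entire classifier rests on what you call normal, and MitoTracker Red can make mitochondria look bigger and longer than such proteins do. If your healthy range sits too high, someone will upload a perfectly healthy reporter plant and be told that it is fragmented. Thousands of images offer no protection when they all went through the same dye.

So collect a new reference set. Hold cell layer and lighting constant, since a few hours of high light can lengthen epidermal mitochondria. Calculate the median for each cell, sample equally from many plants, and choose a lower percentile that gives a tolerable false alarm rate. Then try that cutoff on independent healthy plants with a differently targeted reporter.

Could you just subtract something from the old values? We know too little to supply that number. You would have to examine your own protocol with stained and mock-stained reporter seedlings. The dye may still show you a dramatic response between groups stained alike, but your software needs an absolute boundary.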